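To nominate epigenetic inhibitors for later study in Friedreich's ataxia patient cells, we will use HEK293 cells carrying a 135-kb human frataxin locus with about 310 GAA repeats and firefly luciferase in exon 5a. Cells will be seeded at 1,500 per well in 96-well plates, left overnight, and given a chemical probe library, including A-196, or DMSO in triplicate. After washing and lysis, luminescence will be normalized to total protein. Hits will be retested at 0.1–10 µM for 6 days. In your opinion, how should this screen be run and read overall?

A reproducible rise in luminescence per unit protein over DMSO marks a compound as a candidate for increasing expression from the repeat-expanded frataxin locus.

Could a signal from A-196 be peculiar to the reporter? It could, if the compound stabilised luciferase or acted on chromatin specific to this line. That would matter if you were claiming restoration of native frataxin. However, the construct retains the gene's promoter, introns and expanded repeat, making it a reasonable model, and you are only choosing compounds to test in patient cells. A reporter-specific hit would cost one follow-up experiment and be eliminated there.

Run the screen as planned, with matched DMSO on every plate, a uniform exposure time and blank-subtracted readings in the linear range. Select compounds that clearly exceed vehicle variation with protein largely preserved, then rank them by reproducible induction and potency in the six-day retest. The straightforward reading holds, and A-196 or any other compound meeting those criteria is a sound nomination for the patient-cell work.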